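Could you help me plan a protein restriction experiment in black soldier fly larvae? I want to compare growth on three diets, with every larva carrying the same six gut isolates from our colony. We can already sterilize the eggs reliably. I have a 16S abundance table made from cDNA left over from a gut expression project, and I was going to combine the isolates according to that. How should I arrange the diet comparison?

Settle the inoculum first, because every diet will inherit it. Ribosome content varies between cells, so cDNA can inflate the leading taxon or promote another. Suitable strains in those ratios can give worse survival than no bacteria, confounding your diet effects.

Sequence 16S from gut DNA. Divide each member's mean abundance by the six members' total, and mix equally dense viable suspensions in those fractions. Evidence is thin and varies between labs, so check survival and weight against germ-free and natural-community larvae. Then randomize replicate dishes across diets using the validated mixture.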